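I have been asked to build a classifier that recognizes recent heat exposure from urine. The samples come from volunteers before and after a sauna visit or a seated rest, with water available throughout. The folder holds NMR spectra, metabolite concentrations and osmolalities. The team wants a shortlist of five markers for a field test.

Before training anything, I need to see which features really dilute with the urine. I'll inspect peaks in the wateriest samples, count unquantifiable readings per condition and time, and look for slopes near one between log raw concentration and log osmolality, within groups too. Only measurable features that track osmolality get divided by it. Flat ones stay out, and nondetects stay censored. Otherwise, a noise floor becomes a copy of 1/osmolality. If hydration differs after the sauna, my classifier could select that copy, pass cross-validation and nominate a marker that never changed.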